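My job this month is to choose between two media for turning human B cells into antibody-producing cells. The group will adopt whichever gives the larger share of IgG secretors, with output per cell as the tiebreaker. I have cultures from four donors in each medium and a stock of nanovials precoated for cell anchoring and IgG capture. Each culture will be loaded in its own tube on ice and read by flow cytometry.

My choice rests on calling non-secretors correctly. Cells keep releasing a little IgG during cold loading, and any nanovial in the tube can catch it. A culture with a few very strong producers could therefore appear to contain many secretors. Treating the tubes identically will not cancel this, because each culture generates its own background.

I will put unconjugated anti-IgG into every chilled cell suspension at about 25 µg/mL before adding it to the nanovials. After the hour on ice, I will rinse twice with cold buffer on a 20 µm strainer, so that no blocker competes during the measurement. Then the cells get 30 minutes at 37 °C. A longer period could saturate the nanovials and ruin my tiebreaker.

I cannot assume this dose suits both cultures, so I will first try each with and without it, looking for dimmer IgM and IgA cells and an intact bright population. If I set the threshold at those negatives' 90th percentile, I must remember that a tenth of them pass by definition. Only then will I rank the media within each donor.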